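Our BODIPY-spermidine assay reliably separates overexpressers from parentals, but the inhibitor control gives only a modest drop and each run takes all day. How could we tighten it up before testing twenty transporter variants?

My best bet is that too much probe or too long an incubation is blunting the inhibition. I'd run one pilot before starting the variants.

1. Try 0.3, 1 and 3 µM probe for 10, 30 and 60 minutes. Choose the lowest dose and shortest time that give good separation while uptake is still linear.
2. Titrate fresh inhibitor with a 30 minute pretreatment, keeping it present during uptake. Your line may be relatively insensitive to the drug: benzyl viologen, for example, can miss uptake driven by overexpressed ATP13A4. Compare it with the competing substrate MGBG (10 µM, 30 minute pretreatment) and a 100-fold excess of unlabeled spermidine, and use whichever works as your control. Keep exposures short and check viability, since both can harm overexpressers.
3. Include cells labeled on ice. A high signal there suggests surface binding, so add cold washes containing 1% BSA.
4. Label without serum, or use heat-inactivated serum to limit polyamine degradation by serum amine oxidase.

To shorten the day, move to 96-well plates, start and stop uptake with a multichannel pipette, and use a plate sampler if available. About 5,000 live singlets per well is plenty for a median.

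Run variants in duplicate on three separate days, with parental, wild-type and inactive mutant controls on every plate. The inactive mutant gives you a baseline even if inhibition stays modest. Measure expression too, and check localization for weak variants, so that poor folding or trafficking isn't mistaken for defective transport.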